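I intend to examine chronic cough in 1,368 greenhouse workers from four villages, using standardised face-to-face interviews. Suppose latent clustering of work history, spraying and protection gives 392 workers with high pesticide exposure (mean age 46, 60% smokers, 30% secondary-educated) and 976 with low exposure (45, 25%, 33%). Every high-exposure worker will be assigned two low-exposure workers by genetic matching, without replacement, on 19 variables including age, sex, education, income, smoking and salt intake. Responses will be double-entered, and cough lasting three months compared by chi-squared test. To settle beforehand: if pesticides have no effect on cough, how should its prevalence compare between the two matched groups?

The comparison depends on whether your low-exposure pool can supply the matches. Age and education are already close, but smoking isn't. About 235 of your 392 high-exposure workers smoke, so balancing 784 controls requires about 470 smokers. You have only 244. Even if every one is selected, the controls will be 31% smokers against 60%. Genetic matching can't overcome that shortage without replacement, and balancing 18 other variables may widen the gap.

That is enough to matter for chronic cough. As a rough illustration, if 25% of smokers and 8% of non-smokers cough, prevalence would be about 18% in the high-exposure group and 13% in the controls. At your sample size, that could reach significance by chi-squared test.

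So with no pesticide effect, you should still expect more cough in the high-exposure group, because of smoking. I'd switch to 1:1 matching, exact on smoking, which is just feasible, or use replacement or weighting, since 244 smokers for 235 leaves little choice on other variables. Check balance, including pack-years, before looking at cough, and use an analysis that respects the matching and adjusts for remaining smoking differences.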